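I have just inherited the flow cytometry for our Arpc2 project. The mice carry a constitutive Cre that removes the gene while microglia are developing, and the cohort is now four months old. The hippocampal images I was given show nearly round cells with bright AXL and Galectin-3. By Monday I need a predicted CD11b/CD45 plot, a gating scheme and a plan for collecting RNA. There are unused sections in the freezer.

My first instinct is to move one cloud upward on both axes, but that assumes these cells behave as they would in inflammation. With Arp2/3 missing during development, they can gain activation markers while losing identity markers, and to unequal degrees. The images give me no grounds for raising CD45, and I cannot trust CD11b to find every cell.

First, I will sketch two CD45-low populations, with one at control CD11b levels and the other far below. This expectation comes from just one model, so I will label it provisional.

Second, I will gate live CD45-positive singlets and dump CD3, CD19, Ly6C and Ly6G. I must see the whole CD11b distribution before drawing a boundary, because everything downstream depends on keeping the dim cells. A fluorescence-minus-one tube will show background, and Cre-only mice will provide the comparison. P2RY12 and TMEM119 may drop too, so neither will be required.

Third, if I see a split, I will gate both parts within the CD45-low band and compute low/(low + high) for every mouse. I will record CD11b and CD45 intensities in each part. That preserves what a single median would blur and lets me detect a slight CD45 increase.

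Fourth, I will collect each population for bulk RNA sequencing. If we choose single-cell sequencing, I will take all CD45-positive cells and annotate later. The cells with reduced Itgam may have high Apoe and Ms4a7 and the weakest homeostatic expression, so losing them would understate the phenotype. I cannot infer their origin without fate mapping.

Last, I will co-stain the frozen sections to check the loss without dissociation. I will test IBA1 against nuclear PU.1 in mutants and controls, switching to parenchymal PU.1 if IBA1 misses cells. Then I will score CMD11b-independent reference cells for CD11b. Most could be negative, although differing assay sensitivity means that fraction will not predict my flow result.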